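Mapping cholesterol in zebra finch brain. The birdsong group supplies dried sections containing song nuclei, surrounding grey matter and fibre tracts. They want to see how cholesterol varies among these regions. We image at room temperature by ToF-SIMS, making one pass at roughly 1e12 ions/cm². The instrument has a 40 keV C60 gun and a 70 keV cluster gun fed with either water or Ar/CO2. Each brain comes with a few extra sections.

1. Decide on the ion before reserving a beam. Our default is positive-mode [M+H−H2O]+ at m/z 369.35. For negative-mode [M−H]− at m/z 385.35, use water, because both alternatives are weak in grey matter. Rankings do not transfer between polarities.

2. Make water clusters the starting beam in positive mode too. This is the most important decision, because song nuclei are grey matter, where water's ionisation enhancement is most needed. Ar/CO2 looks attractive because it preserves molecules, but a preserved molecule is counted only if it is ejected and charged. Ar/CO2 can leave grey matter almost invisible.

3. If water is unavailable, try 40 keV C60 next for m/z 369. Expect more fragmentation than with Ar/CO2, but also more cholesterol counts. Check it carefully, since C60 gives excellent tissue signal in some laboratories and barely detects grey matter in others, for reasons not yet established.

4. Calculate cluster size as beam energy / (target energy per mass × mean constituent mass), because yield depends on energy per mass. For water at 70,000 eV and 18 u, the positive-mode target of 0.20 eV/u requires about 19,400 molecules. The negative-mode target of 0.35 eV/u requires about 11,100.

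5. Test the beams on the extra sections at identical dose. For each, average counts / (dose × area) across about five grey-matter fields and five tract fields. The ranking rests on limited evidence and may differ in finch tissue. A pure cholesterol film is no substitute, because water's lead over C60 on films may not hold in brain.

6. Look for cholesterol across the entire section. If C60 or Ar/CO2 leaves a nucleus nearly blank, repeat with water, since low sensitivity or suppression is the likely cause.

7. Check the tract-to-grey signal ratio against independently measured concentrations before interpreting contrast. Favour water for abundance comparisons, as it appears less affected by the surrounding matrix.

8. Reconsider the beam for high doses or depth profiles, because accumulating damage may remove C60's advantage over Ar/CO2.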